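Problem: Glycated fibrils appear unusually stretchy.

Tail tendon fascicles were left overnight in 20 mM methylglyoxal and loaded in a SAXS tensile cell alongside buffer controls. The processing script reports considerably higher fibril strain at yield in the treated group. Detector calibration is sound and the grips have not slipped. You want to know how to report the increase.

Compare the groups' D-periods at a common pre-stress (D₀) before interpreting strain. High-dose methylglyoxal can reduce D₀ by 1–2 nm, approaching a native fibril's entire extension to yield, so (D − D₀)/D₀ can rise without fibrils reaching any longer period. That range is thinly established, so measure yours.

If the shift is negligible, keep ordinary strain. Otherwise, replot stress against absolute D, compare D at yield, and express stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm. Report Δextension = ΔD_yield − ΔD₀ (treated minus control), with percentages second.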